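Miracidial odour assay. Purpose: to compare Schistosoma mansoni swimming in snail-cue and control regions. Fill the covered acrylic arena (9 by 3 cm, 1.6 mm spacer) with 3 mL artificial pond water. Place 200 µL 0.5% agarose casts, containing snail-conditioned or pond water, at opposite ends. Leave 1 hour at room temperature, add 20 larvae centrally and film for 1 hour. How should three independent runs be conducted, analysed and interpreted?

Longer residence, more turning and probably slower swimming near the snail-cue cast indicate a response to snail odour. Use a fresh hatch and fresh casts for each run, alternate the cue end, and keep the arena level and evenly lit. Define equal regions beside each cast before tracking. Calculate occupancy, visit duration, speed and turning rate for each region, then report the three paired cue-versus-control differences, treating runs as the replicates.

Tracks could be misassigned if the cue spread very differently between runs. However, small molecules diffuse only roughly 2 to 4 mm in two hours, and large glycoproteins less, while the casts lie several centimetres apart. The shallow, covered chamber also limits currents. Modest variation would blur the edge of the cue region and slightly weaken the contrast, but would not carry appreciable cue to the control end.

Fixed regions are therefore adequate. Consistent accumulation and increased turning at the cue end, whichever side it occupies, can be read as a response to snail-conditioned water.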